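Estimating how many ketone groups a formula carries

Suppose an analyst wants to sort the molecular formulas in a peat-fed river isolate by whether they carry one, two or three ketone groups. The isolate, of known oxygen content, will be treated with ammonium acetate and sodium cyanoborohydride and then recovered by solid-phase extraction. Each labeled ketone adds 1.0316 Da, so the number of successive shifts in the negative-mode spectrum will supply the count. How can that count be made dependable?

A shift can be counted only if its product is recovered and detected, so the dose must be chosen before any sorting. It is tempting to flood the sample to reach every ketone. With Suwannee River organic matter, however, a large surplus of both reagents weakens the nitrogen-containing signal, by a mechanism not yet established. The same risk in a peat-fed isolate could hide faint members of a series.

Take 10 equivalents of acetate and 2 of cyanoborohydride per oxygen as the center of a single test. React duplicates for 48 hours at 0/0, 2/0.4, 10/2 and 50/10, and supplement another 10/2 pair to 50/10 just before workup. Acidify under a fume hood, as hydrogen cyanide may escape. Record pH before extraction, and assess nitrogen-containing signal and extracted nitrogen per carbon.

When the highest dose shows no loss, select the lowest that maximizes signal. A loss shared by the supplemented pair calls for trying pH correction or desalting and retesting. A loss confined to the highest dose favors staying near 10/2. Conversion remains incomplete, so report each count as a minimum.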